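Does a reassuring quality check prove that a sample is unchanged? In drug analysis, nearly all of a radioactive label can be recovered from plasma while a fragile metabolite goes missing. It probably turns into another labelled compound during the lengthy preparation, leaving the total intact.

Similarly, an HIV vaccine protein can have a high melting temperature, yet become unrecognisable to antibodies after a few warm days in certain immune-boosting additives. The cause is unknown. In each case, the check misses what happens during a wait.

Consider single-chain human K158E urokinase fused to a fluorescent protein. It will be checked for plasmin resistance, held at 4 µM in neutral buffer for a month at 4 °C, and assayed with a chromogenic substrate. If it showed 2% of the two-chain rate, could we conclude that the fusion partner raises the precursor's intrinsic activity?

Here the reassuring check is plasmin resistance, and the wait is a month. As with the metabolite, one form could become another while the total stays constant. Activating one molecule in fifty would explain the whole result.

Unfused K158E can be cleaved after residue 158 in the cold, apparently by urokinase itself, so suspect the same of the fusion. Assay a new batch immediately, alongside fresh unfused protein, and retest an aged portion: a rise would implicate storage. Keep working stocks in 10 mM benzamidine, remove it by size exclusion directly before each session, and measure without delay.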